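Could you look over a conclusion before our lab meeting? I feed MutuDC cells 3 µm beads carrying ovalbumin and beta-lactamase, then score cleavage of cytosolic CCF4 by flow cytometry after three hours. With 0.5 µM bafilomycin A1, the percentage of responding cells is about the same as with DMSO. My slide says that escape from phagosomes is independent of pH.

For now, change the slide to "Strong acidification does not appear to be required." Even 0.5 µM bafilomycin can leave enough acidification to permit escape. The evidence is limited and labs disagree, so check your cells.

1. Follow matching ovalbumin-coated pHrodo beads through the three hours in untreated, DMSO and bafilomycin samples. Exclude external beads by antibody staining on ice, and immediately analyse the live, chilled cells.
2. Calculate the residual response as (drug − starting signal)/(DMSO − starting signal). Obtaining an actual pH requires ionophore calibration in known buffers.
3. Repeat the escape assay with DMSO, bafilomycin and ammonium chloride side by side. Maintain the lowest base concentration that flattens the pHrodo signal, and confirm that CCF4 detection still works.
4. Titrate beta-lactamase at constant total bead protein and compare single-bead cells to learn what reduction you could detect.

If escape survives both treatments with verified neutralisation, acidification is dispensable within that sensitivity. If only ammonium chloride blocks it, mild acidity may matter, although swelling or altered trafficking could also explain the block.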